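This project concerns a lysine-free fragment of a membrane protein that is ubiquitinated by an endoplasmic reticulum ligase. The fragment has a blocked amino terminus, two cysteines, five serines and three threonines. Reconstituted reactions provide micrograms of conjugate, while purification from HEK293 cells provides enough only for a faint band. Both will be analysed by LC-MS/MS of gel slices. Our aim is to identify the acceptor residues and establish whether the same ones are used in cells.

Cysteine will remain a candidate, because abundant thioesters and oxyesters can both outlast boiling and gel digestion. Since supporting evidence is narrow, we will verify survival with UBE2D2 and its active-site serine mutant. Each will be incubated with E1 and ubiquitin, with and without magnesium ATP, for 30 minutes at 37 °C and pH 7.5.

Heat can still release ubiquitin, so cellular material will be denatured in SDS at room temperature. No sample will receive thiol reductants or iodoacetamide. All bands will undergo overnight trypsin digestion in 50 mM ammonium bicarbonate and extraction in 50% acetonitrile with 5% formic acid.

Searches will permit 114.0429 Da on lysine, cysteine, serine and threonine at charges two to four. Assignments must have accurate precursors and site-determining fragments, and be absent from uncharged controls.

Failure of either standard will trigger troubleshooting. A substrate-only failure will prompt a 3-hour Arg-C Ultra and Lys-C digest at pH 5 and 37 °C, benchmarked on the standards because its diglycine recovery is unknown. Undetected sites will be reported as unresolved, and intensities will not be converted to occupancy.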